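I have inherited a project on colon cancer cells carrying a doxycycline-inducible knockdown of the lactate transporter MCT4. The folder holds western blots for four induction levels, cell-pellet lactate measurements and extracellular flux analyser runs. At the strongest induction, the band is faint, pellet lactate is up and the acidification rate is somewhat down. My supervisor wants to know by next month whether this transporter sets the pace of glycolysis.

The lactic acid efflux behind an analyser reading is permeability multiplied by a driving force: J = P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out). If knockdown lowers P, lactate can accumulate until efflux has largely recovered. My high pellet values therefore fit either answer, and a blot cannot give me P.

Pancreatic cancer lines compensate well, but labs disagree, and output can remain depressed in breast cancer and osteosarcoma lines. I need to find out what ours do.

First, I'll measure intracellular pH (pHi) at every induction level with calibrated cSNARF1, including a control hairpin with doxycycline. Slipping from 7.2 to 7.1 could remove about a fifth of flux, which might be our entire effect.

Next comes P. I'll equilibrate dye-loaded cells in 30 mM lactate for five minutes and switch rapidly to lactate-free solution. The initial rate of pHi rise times intrinsic buffering capacity, obtained by stepwise ammonium removal, gives efflux. I'll divide that by [H⁺]in[lactate]in, taking internal lactate as 30 mM × 10^(pHi − loading pH). Days of knockdown could bring up another isoform, so I must do this when I measure flux.

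Short analyser runs also need backing up. I'll sample medium lactate from sister plates over 16 hours, with matched density, volume, starting pH and strong buffering, then compare slopes after any lag. I'll log medium pH and test added L-lactate too, since lactate itself slows glycolysis in mouse T cells. Washing may have drained the pellets, so I'll corroborate build-up by protein lactylation, with lactate-fed and galactose-fed controls.

Finally, I'll plot relative flux against relative P. A plateau means compensation, while a proportional decline at steady pHi supports export limitation. If pHi drops, I'll vary medium pH on uninduced cells and see how much of the loss acidity alone reproduces.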